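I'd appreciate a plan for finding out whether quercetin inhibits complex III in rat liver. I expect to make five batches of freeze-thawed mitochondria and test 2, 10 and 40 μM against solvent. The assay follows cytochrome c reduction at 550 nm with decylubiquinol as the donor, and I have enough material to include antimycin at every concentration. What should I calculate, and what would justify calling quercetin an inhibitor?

Most people would subtract each antimycin blank and graph what remains. Keep those blanks, but do not stop at that graph, because a rising blank lowers the remainder just as a falling total does. Resveratrol at 50 μM lowers calculated activity in disrupted mouse brain mitochondria, and the loss appears to lie in a higher blank. That is not established for quercetin in liver, but quercetin is redox-active, so inspect both rates.

Begin with solvent and 40 μM, each with and without antimycin. Call the total rate T and the antimycin-insensitive rate B, and calculate S = T − B. Within each batch, subtract the solvent values from the treated ones, then put confidence intervals on those changes across your five batches. The relation ΔS = ΔT − ΔB tells you where a loss comes from.

Add the lower doses, and draw T, B and S side by side in the same absolute units. This is the most valuable part of the work. Scaling each to its own control would hide how their changes add up.

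If B stays level, subtract as usual. Do the same if both rates rise equally, since the extra signal cancels.

If B climbs while S shrinks, you could have a side reaction that runs faster under antimycin, or real inhibition with a side reaction making up the total. Test quercetin without mitochondria against cytochrome c, quinol and both together. Finding a reaction will not exclude inhibition, and finding none will not exclude a bypass that depends on mitochondrial material. Try oxygen consumption next, although it too may respond to a bypass. Give any ferricyanide assay an enzyme-free control as well.

If T falls with B steady, say that your data support inhibition. If S falls as B rises, report exactly that, and withhold a verdict either way until you have independent evidence.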